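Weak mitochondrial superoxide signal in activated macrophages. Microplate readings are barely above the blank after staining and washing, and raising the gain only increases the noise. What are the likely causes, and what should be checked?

Most likely, the plate reader is struggling to detect a dim monolayer. Cell loss during washing comes next, followed by poor loading or a mistimed measurement.

Inspect the wells under a fluorescence microscope, including a positive control (10 µM antimycin A, 30 minutes). Bright cells implicate the reader, so use bottom reading, black plates with clear bottoms and buffer without phenol red. Sparse cells call for gentler washes and about 50,000 to 100,000 cells per well in 96-well plates. Dim positive controls suggest poor loading, so try fresh dye (for MitoSOX Red, 2.5 to 5 µM for 20 minutes at 37°C, read at 510/580 nm).

If only antimycin works, run an activation time course. If your stimulus triggers pyroptosis, rupture can hide signal, so try 5 mM glycine from an hour before stimulation through reading, checking that LDH release falls. If the signal stays marginal, switch to flow cytometry with a viability gate, though this excludes cells with open gasdermin pores.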